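An enzymologist would naturally assume that an effect lost with a catalytic residue depends on catalysis. But the catalytic aspartates of one membrane protease also help it bind and protect an uncut partner. Mutating them ends that protection, whereas another mutation that stops cutting preserves it.

Modellers likewise shuffle a trained neural network's connections to measure the value of learned wiring. Performance collapses, probably because some neurons also lose the inhibition that steadies them. An untrained network with matched overall balance can do nearly as well as the trained one. Both tests charge two losses to one account.

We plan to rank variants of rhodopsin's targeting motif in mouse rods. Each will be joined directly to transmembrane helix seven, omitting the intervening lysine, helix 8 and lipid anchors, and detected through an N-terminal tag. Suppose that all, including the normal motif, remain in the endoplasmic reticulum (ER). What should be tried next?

The scaffold lacks several elements, and when these go together the conspicuous one tends to be blamed. Helix 8 is the obvious suspect, as catalysis and wiring were. The unnoticed loss, like binding or inhibition, is the lysine, which probably seats the transmembrane helix. Restoring the entire stretch would return both and make helix 8 seem indispensable.

A flush cut can hide a functional motif, because ER exit can require the lysine as well. Test the junction first.

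1. Compare the bare truncation, normal motif alone, lysine alone, and both.
2. Include a neutral residue in the lysine's place, since charge and spacing have not been distinguished.
3. Measure the outer segment's share of cell signal, and check ER exit by endoglycosidase H resistance. Expect partial rescue with lysine plus motif.
4. Once that is confirmed, rebuild the variants with the lysine.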